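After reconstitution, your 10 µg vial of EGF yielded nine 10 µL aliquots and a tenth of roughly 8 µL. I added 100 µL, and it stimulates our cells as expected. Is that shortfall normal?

Yes, that's normal. You recovered about 98 µL of the 100 µL you added, and a 2% shortfall is easily explained by the film left on the vial, stopper and tips. Ordinary pipetting tolerance could also account for it, since dispensing just 0.2 µL extra into each of nine tubes leaves the last one almost 2 µL short.

Liquid left behind doesn't change the concentration, so treat the stock as 100 µg/mL, with about 1 µg in each full aliquot and 0.8 µg in the last. Your cells respond as expected, so there's nothing to correct or replace.

For using the rest:

- Mark the short tube and use it first, or save it for a small experiment. At 100 ng/mL it makes about 8 mL of medium, compared with 10 mL from a full aliquot.
- Store the aliquots at -20°C or -80°C as the datasheet directs, avoiding frost-free freezers and repeated thawing.
- Spin each tube briefly before opening, because a droplet in the cap can be much of a 10 µL aliquot.
- Make intermediate dilutions in buffer or medium containing about 0.1% BSA, since dilute EGF can stick to plastic.

With the next vial, a quick spin before opening and again after dissolving will help recovery, but still expect the last aliquot to run slightly short.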